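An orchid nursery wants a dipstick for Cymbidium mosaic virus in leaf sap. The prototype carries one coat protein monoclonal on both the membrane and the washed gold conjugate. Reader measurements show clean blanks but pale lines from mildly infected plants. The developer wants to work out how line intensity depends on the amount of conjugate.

Most people would first add gold. But roughly, signal = antigen × label per virion × fraction captured. Detector binds first, raising the second factor while potentially lowering the third by covering shared epitopes, even after washing and on repetitive viruses. The product can therefore rise or fall.

Labs' results vary, with optima near optical density (OD) 0.5 or background-limited at 4–6, so measure yours. At fixed volume, cross 0.5–2 times the minimum salt-stable antibody loading with OD 0.5–8. Keep the stable combination giving the strongest weak-positive line and clean blanks.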